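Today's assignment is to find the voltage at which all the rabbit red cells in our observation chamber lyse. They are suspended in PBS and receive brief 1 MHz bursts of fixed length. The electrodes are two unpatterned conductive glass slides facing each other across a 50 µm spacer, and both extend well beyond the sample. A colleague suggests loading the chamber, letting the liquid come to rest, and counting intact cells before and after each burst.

I should count the same cells before and after one burst, using a fresh load at every voltage so that earlier damage cannot lower the apparent threshold.

Is there any reason to distrust resting cells here? There would be over interdigitated electrodes lying in one plane. In saline near 1 MHz, negative dielectrophoresis steers cells to the weak field above those electrodes' centres, so the threshold has to be measured with flow carrying them over the edges. That sheltering needs a field gradient. My electrodes are continuous facing plates, which give an essentially uniform field, approximately the voltage across the liquid divided by the gap. The cells have no weak region to move into.

I'll follow my colleague's suggestion. I'll increase the voltage between loads, score several fields of view after the same delay, and include an unpowered control. Saline still heats, so I'll keep the temperature well below 50 °C. The answer will be the lowest voltage that repeatedly leaves no intact cells, stated with the gap and burst length.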